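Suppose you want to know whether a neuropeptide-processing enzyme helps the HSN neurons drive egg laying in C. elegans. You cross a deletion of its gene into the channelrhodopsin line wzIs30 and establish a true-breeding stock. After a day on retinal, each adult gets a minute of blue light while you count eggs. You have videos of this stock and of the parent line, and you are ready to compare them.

Those counts come from worms with two copies of wzIs30, since that is what true-breeding means. In some such worms, the HSNs develop abnormally. A damaged neuron should release fewer eggs, which looks just like a signaling defect.

You might say that the control has two copies as well. But that cancels the damage only if both backgrounds are equally susceptible, and your deletion could make HSNs more fragile. The evidence for damage is qualitative, so we have no correction factor to apply.

Instead, assay heterozygotes, which have normal-looking HSNs and still respond readily. Mate deletion males homozygous for wzIs30 to deletion hermaphrodites without it. Make the same cross with wild-type equivalents, keeping all four parents homozygous for lite-1(ce314) and lin-15(n765ts). Pick YFP-positive late L4 hermaphrodites, because fluorescence proves they are cross progeny. Give them 24 hours on retinal, alongside no-retinal controls, and film about 20 per group. Cross afresh each time, since selfing brings homozygotes back.

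Finally, examine the HSNs by YFP in every genotype. If the mutant's remain abnormal, you cannot blame signaling alone.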